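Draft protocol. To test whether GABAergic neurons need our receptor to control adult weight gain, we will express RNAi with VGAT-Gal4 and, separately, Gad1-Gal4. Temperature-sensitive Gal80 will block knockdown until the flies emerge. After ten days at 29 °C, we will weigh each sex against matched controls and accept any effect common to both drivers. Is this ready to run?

Comments. The only evidence of which cells you are altering is the name on each stock. Labels often reach populations that nobody examined, and the intended cells then get credit for what the others do. In the mouse abdominal cavity, the "macrophage marker" CD115 also appears on apparent dendritic cells, swelling the macrophage count.

Your likeliest extras are the insulin-producing cells (IPCs). In larvae, the common versions of these drivers label different, only partly GABA-positive populations, and VGAT-Gal4 alone includes the growth-regulating IPCs. Two separate effects could thus pass for one GABAergic requirement. In adults this is only a suspicion, so add these steps.

1. Cross both drivers to a reporter, and stain for GABA and Ilp2 under your adult conditions.
2. Include an Ilp2-Gal4 knockdown, even if insulin signalling looks normal.
3. Wherever a driver labels IPCs, protect them with Ilp2-LexA and LexAop-Gal80, confirming that they lose the reporter.
4. Compare weights with and without protection, which should remove any IPC contribution.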